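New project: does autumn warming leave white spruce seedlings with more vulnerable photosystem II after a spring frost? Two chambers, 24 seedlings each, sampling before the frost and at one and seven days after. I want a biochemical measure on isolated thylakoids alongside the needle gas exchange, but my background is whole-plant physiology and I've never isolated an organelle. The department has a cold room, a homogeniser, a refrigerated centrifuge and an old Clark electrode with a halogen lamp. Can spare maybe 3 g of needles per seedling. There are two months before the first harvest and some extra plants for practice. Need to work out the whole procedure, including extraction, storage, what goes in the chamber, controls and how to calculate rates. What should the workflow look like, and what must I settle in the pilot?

I'd measure light-saturated oxygen evolution with a quinone acceptor, paired with dark-adapted needle Fv/Fm if you can borrow a fluorometer. Two chambers confound warming with chamber, so swap plants and treatments between them regularly.

Working cold and dim, homogenise 2 g of chopped needles briefly in 20 mL of 50 mM HEPES pH 7.6, 0.4 M sorbitol, 10 mM NaCl, 5 mM MgCl2, 5 mM ascorbate, 0.2% BSA and 10% PEG 4000, which binds phenolics. Filter through Miracloth, spin at 4,000 g for ten minutes, wash twice without PEG or ascorbate, and resuspend near 1 mg chlorophyll/mL, measured in 80% acetone. Assay fresh, snap-freezing spares for storage at −80 °C.

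Calibrate at 20 °C with air-saturated water (284 nmol O2/mL) and dithionite. Use wash buffer containing 15 µg chlorophyll/mL, 0.3 mM DCBQ and 1 mM ferricyanide, with a water heat filter before the lamp. Bubble nitrogen to zero oxygen before and just after adding membranes in darkness, then seal and illuminate. Conifer thylakoids can consume oxygen in the light despite acceptors, especially after cold acclimation, which mimics damage. Subtract dark drift from the initial slope. Dividing nmol O2/mL/min by µg chlorophyll/mL and multiplying by 60 gives net µmol O2/mg chlorophyll/h. Controls are no membranes, 10 µM DCMU (uptake can persist in air) and a spinach reference.

Learn on spinach, then establish saturating light and acceptor, repeatability, survival on ice and after freezing, and daily throughput. White spruce may not need purging, so compare cold-acclimated aliquots with and without it, and watch for thylakoids sticking to the electrode membrane. Above all, co-grind frosted spruce with spinach to check for inhibition. If spruce stays inactive, use fluorescence plus D1 immunoblots.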